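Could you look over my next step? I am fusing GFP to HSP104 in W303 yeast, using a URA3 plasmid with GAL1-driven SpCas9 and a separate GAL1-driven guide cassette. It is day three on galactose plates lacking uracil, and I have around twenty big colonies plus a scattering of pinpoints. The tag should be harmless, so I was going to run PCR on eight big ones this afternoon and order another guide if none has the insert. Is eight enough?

Eight negatives from those colonies could make you discard a perfectly good guide. Your two GAL1 promoters can recombine, probably deleting editing machinery while keeping URA3, so the fastest growers are often unedited. Cells with an intact plasmid are slowed by Cas9 expression and repair, however harmless the tag.

Leave the plates at 30°C until day four or five, then pick eight to twelve small, isolated colonies. Run PCR with primers outside the donor arms and sequence the clean positives, since smallness only improves your odds. If this vector is untested, include several big colonies for comparison.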